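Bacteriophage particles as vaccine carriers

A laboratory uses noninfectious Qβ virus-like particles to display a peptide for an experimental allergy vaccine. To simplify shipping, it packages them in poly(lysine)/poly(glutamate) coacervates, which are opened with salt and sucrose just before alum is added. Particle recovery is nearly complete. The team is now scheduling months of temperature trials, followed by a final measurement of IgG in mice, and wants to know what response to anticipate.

The working expectation should be a weaker response than never-packaged particles give, even before any heat exposure. Good recovery shows only that particles are present. Residual polypeptides could obscure the displayed peptide or take up binding sites on alum, so the reputation of polycations as adjuvants is a poor guide. Support for this expectation is limited, and its extension to Qβ is tentative.

Move an unheated immunization pilot ahead of the temperature trials. At matched antigen and alum doses, compare free particles in buffer, free particles in release solution, free particles in release solution with polypeptides, and coacervate-derived particles. Neighboring groups estimate the contributions of vehicle, polypeptides and packaging. Include polypeptides alone as a background control.

Titrate sera against the native displayed antigen, and calculate the ratio of geometric mean titers, packaged over free. Call the response preserved only when the lower confidence limit exceeds a margin fixed in advance.

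If titers fall, try shorter chains or remove the polypeptides before adding alum. Both remedies are untested and need confirmation by antibody response.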